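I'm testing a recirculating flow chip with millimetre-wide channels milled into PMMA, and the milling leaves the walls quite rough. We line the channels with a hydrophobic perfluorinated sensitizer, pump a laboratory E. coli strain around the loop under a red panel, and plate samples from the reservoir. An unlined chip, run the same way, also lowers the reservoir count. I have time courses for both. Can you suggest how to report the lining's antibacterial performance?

Give each chip its own unlit baseline. Milled walls can collect bacteria, and a fluorinated lining may stop nearly all of that collection. Using the unlined curve as background would then charge the lined chip for a loss it never had.

Run both chip types with the panel on and off, at least three times each, holding flow, wall finish, aeration and temperature constant. At matched times, compute L = log10(initial/current count) and report:

[L(lined, on) − L(lined, off)] − [L(unlined, on) − L(unlined, off)].

This treats the losses as independent. If the unlit lined loop holds steady and the unlined curves overlap, essentially all the decline is photosensitized.

Low adhesion has been shown only narrowly and may not hold under flow. Should the unlit lined loop lose many cells, recover and plate those on the walls and compare total survivors.

Slow killing would be plausible, since singlet oxygen reaches less than about 200 nm and cells must come close. To check for leaching, soak a lined chip in buffer and illuminate that buffer with uric acid as a probe.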